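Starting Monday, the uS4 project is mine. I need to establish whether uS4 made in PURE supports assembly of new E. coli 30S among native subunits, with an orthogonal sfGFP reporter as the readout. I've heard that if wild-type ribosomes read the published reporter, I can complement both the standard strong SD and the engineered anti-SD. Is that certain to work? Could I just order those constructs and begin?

No, it isn't certain. Complementing cuts leak about fourfold with reconstituted E. coli subunits and sfGFP in one PURE formulation, where it also works as a readout alongside dilute native 30S. Whether it beats other pairs against native subunits is unsettled. It may work by weakening pairing with the native anti-SD, and might not help if my leak comes from SD-independent initiation.

I also need to see whether I have anything to fix. Labs differ, finding anything from no leak to around 10% of normal expression, so I can't take green wells as proof of assembly.

Monday's plate will hold the published reporter, a normal-SD reporter and a no-30S blank, all in triplicate, with native subunits at my working concentration. A reading above the blank means I'll try the complemented pair and retest, including 0.5 µM bS1 because its signal depends strongly on that protein. A background reading, plus signal from matched subunits, means I keep the pair. Then I'll compare assembly with and without 4 nM uS4 template for 4 h at 37 °C.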